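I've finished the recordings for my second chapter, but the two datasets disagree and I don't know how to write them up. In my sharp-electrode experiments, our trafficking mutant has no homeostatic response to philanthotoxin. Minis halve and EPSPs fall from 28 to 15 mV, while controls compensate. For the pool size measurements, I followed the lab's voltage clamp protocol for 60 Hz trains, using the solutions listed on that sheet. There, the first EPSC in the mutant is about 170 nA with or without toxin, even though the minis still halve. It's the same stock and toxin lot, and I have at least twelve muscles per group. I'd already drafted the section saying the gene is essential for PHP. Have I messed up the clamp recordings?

Probably not. Compare the calcium in your two salines. Train protocols typically use 1.5 to 3 mM, against 0.3 to 0.5 mM for EPSPs, and some mutants only fail to compensate in low calcium. An unchanged EPSC with halved minis means quantal content doubled, so yours looks like one of them.

To confirm, clamp mutants and controls in your sharp-electrode saline, with and without toxin, using about eight muscles per group. The block should return. Also check your existing traces for voltage escape or amplifier saturation, which could mask a difference. If the mutant still compensates, compare toxin incubations, especially muscle stretch.

Keep both datasets, but drop "essential". If the block returns, write "required for acute PHP at low extracellular calcium", and report calcium and magnesium for each experiment. To see which stage fails, incubate with toxin in low calcium, switch to high and record immediately. Full compensation argues that induction is intact and only expression is calcium sensitive.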